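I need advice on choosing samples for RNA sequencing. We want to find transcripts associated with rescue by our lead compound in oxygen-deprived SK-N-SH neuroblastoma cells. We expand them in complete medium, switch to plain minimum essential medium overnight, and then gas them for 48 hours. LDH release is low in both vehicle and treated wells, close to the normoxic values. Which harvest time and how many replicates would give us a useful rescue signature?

Hold off on sequencing, because your cells currently have almost no injury to be rescued from. The switch to plain medium is a likely cause. Serum drives protein synthesis, and without that ATP expense, glycolysis may cover the cells' needs. More replicates would not fix this.

Drop the overnight starvation. Equilibrate complete medium containing 10% fetal calf serum under 95% N₂/5% CO₂ for about 15 hours, and apply it immediately before hypoxia. Check the chamber for leaks too.

Run both media under hypoxia and normoxia for 24, 48 and 72 hours. You need this comparison because the effect is documented in just one line, while lowering serum worsens hypoxic death in certain non-neuronal tumour cells. Express LDH as 100 × (sample − blank)/(maximum − blank), using matched cell-free blanks and Triton maxima for each condition.

Once damage is clear but incomplete, retest your compound beside 5 µg/mL cycloheximide, which should protect. If rescue holds, harvest RNA before leakage begins, from at least three independent cultures. Measure protein synthesis as well, since your signature could reflect slowed translation.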